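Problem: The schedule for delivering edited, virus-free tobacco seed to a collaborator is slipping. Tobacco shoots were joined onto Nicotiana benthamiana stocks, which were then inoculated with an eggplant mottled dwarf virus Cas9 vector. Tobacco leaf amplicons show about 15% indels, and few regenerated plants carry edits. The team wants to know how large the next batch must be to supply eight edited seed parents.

Likely cause: The graft is the wrong way up. A tobacco scion should draw virus through the phloem, but tobacco rootstocks give roughly threefold more editing, probably from more extensive infection. Support for this is limited, so keep a few of the old arrangement for comparison.

Remedy: Reverse the graft before enlarging the batch.

1. Under insect-proof containment, wedge healthy N. benthamiana into decapitated tobacco, both six to eight weeks old. Retain tobacco leaves and buds.
2. Heal for seven days at 27°C and 80% humidity under continuous light, then rub fresh infected sap onto two scion leaves.
3. About five weeks later, sequence young, symptomatic tobacco leaves and culture the most edited.

Batch size: Halve the leaf frequency, because infected cells apparently regenerate poorly. If leaves reach 50%, eight edited parents require 8 ÷ 0.25 = 32 shoots on average, so raise about 45. Complete knockouts require more.

Seed release: Keep infected, edited parents, since their seed can be virus-free. After selfing, confirm virus loss by RT-PCR and inheritance by genotyping.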